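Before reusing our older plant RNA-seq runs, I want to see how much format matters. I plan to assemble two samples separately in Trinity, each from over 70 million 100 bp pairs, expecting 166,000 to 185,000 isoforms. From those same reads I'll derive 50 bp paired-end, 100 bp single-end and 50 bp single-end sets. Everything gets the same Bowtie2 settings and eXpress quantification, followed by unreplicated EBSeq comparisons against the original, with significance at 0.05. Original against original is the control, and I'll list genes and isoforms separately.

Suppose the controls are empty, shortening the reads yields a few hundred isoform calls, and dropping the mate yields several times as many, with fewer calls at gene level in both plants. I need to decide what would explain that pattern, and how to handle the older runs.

Consider what one cDNA fragment goes through. Its extraction, waits and sequencing are identical in every version, so only the evidence of its origin changes. Trimmed to 50 bp at each end, it still has two anchors spanning perhaps 200 to 300 bases. Without its mate, it loses that span and may fit several Trinity isoforms equally well. eXpress then reallocates it, usually within the same gene, so gene totals move less.

Could the calls merely be borderline at 0.05? Most would have to crowd the threshold, yet reassignment can shift an isoform's count severalfold. A stricter cutoff should shorten the lists without reversing a severalfold difference seen in both plants. The empty controls offer little reassurance, since identical inputs must agree, but the shared reads already exclude biology.

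The likeliest explanation is therefore ambiguous read assignment, with pairing mattering more than length. Reuse the older runs by reducing every library in a comparison to the same format, trimming to the shortest length and dropping mates if any run is single-end. Requantify against one common reference, assembled from your best paired reads, and favour gene-level results. Treat single-end isoform calls cautiously, and remember that matching formats leaves library preparation and batch differences intact.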